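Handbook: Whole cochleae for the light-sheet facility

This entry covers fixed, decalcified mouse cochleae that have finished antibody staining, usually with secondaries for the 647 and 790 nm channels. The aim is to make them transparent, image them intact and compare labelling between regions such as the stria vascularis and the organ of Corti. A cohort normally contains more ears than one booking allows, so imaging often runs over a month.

1. **Choose the medium from your booking dates.** Clearing the whole cohort into dibenzyl ether (DBE) seems efficient because many dyes survive in it. After one to two weeks, however, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which keeps growing and can exceed real staining. Neither random imaging order nor subtracting neighbouring background removes it.

2. **Prefer ethyl cinnamate (ECi) if cleared ears must wait.** Signal and background hold steady for several weeks. More strial pigment remains, so first confirm that your target is detectable.

3. **Never rock or shake samples.** Agitation can rupture the organ of Corti. Occasional inversion is enough during dehydration.

4. **Trim and embed.** Remove excess bone and vessels from the light path. Use 1% low-melt agarose to hold the modiolus perpendicular to that path.

5. **Dehydrate.** Water prevents clearing, so use 20, 40, 60, 80 and 100% ethanol for an hour each, then fresh 100% overnight.

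6. **For ECi, transfer directly.** Allow at least overnight to clear, and store dark at room temperature.

7. **For DBE, process one session's ears at a time.** Begin dehydration about three days ahead. Follow with 2:1 dichloromethane:ethanol for three hours, pure dichloromethane twice for 15 minutes, and DBE for about a day. **Image within a week**, before background develops. If imaging in ECi, equilibrate for at least an hour.

8. **Keep the remainder uncleared.** Hold them dark at 4 °C in PBS with azide, or stagger staining. This hold is untested, as is long ECi storage after DBE.

9. **Run no-primary controls on the same schedule.** Plot each region's intensity against storage time, by channel. A strial rise sets your limit. This matters because the timings are qualitative, come from one pigmented strain, and are not established for albinos or other organs.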